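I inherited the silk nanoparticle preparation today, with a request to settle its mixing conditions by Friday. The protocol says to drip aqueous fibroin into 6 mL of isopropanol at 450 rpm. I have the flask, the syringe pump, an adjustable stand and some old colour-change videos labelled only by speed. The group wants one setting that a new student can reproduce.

Those labels leave out how far the drops fell. A few centimetres could shorten mixing by a factor of five to eight, as much as or more than doubling rpm, so I cannot rank the videos by speed alone. Nor can I assume height helps when circulation is weak.

I'll clamp the needle 0, 1.5 and 3 cm above the liquid, running each at 225, 450 and 900 rpm. Four indicator films apiece will give times to 95% uniformity and their scatter. My flask may behave differently, so I'll specify both settings from these measurements, after checking size, polydispersity and yield.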